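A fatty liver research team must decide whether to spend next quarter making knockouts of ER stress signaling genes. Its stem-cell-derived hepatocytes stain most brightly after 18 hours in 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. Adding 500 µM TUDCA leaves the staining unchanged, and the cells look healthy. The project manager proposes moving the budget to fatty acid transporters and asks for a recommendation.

**1. Does this result justify moving the budget?**

It does not. So much palmitate can erase a chaperone rescue that would be visible at 0 to 50 µM, even in healthy-looking cells. Fatty acids alone may supply over half the staining, although that only partly explains the masking.

**2. What should the team run before deciding?**

It should test 0, 50, 100 and 200 µM palmitate with oleate unchanged, crossing each level with thapsigargin or vehicle and with TUDCA pretreatment or vehicle. Call lipid per cell F for fatty acids alone, S with thapsigargin, and R with both drugs. Thapsigargin contributes (S − F)/S of the signal, and TUDCA removes (S − R)/(S − F) of that contribution. The deciding load is the lowest where S clearly exceeds F, which must be established in these cells.

**3. Which outcome would support making the knockouts?**

Repeatable rescue at that load would, given stable nuclear counts and reduced CHOP and spliced XBP1 at about 4 hours. The knockouts could then help separate ER stress from TUDCA's other actions.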